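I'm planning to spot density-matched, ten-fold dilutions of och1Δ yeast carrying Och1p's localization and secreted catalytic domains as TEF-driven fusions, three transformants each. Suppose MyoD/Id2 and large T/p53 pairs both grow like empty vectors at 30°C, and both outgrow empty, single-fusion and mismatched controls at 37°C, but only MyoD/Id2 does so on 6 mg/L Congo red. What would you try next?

The catalytic fusion must fold in the ER, reach the Golgi and be captured by its anchored partner. Any that misfolds is retained or degraded, and any that escapes capture is secreted. Only the captured share efficiently initiates mannan outer chains, which strengthen the wall and finally permit growth. Heat and Congo red can demand different amounts of that repair.

Fusion toxicity could distort the comparison, but it would have to erase large T/p53 growth on dye while leaving no trace at 30°C and allowing rescue at 37°C. That is unlikely, and the single-fusion and mismatched controls support partner-dependent rescue. Weaker rescue need not mean weaker binding, however, since these normally nuclear proteins may fold poorly or become glycosylated on the way.

The likeliest reading is that both pairs reassemble Och1p, with large T/p53 restoring too little activity for 6 mg/L dye. The next step is a Congo red titration at 30°C, for example 0, 0.5, 1, 2, 4 and 6 mg/L, with the same controls plus full-length OCH1. Large T/p53 should outgrow its controls at a lower dose. An invertase mobility shift could then confirm mannan restoration, and blots of cells and medium could show whether the weaker pair is scarce or poorly retained.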